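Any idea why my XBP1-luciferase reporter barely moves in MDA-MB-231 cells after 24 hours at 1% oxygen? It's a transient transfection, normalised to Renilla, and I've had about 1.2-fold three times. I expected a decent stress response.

My best bet is that 1% oxygen is simply a weak IRE1 stimulus in your setup. It stabilises HIF well, but strong UPR activation often needs 0.1% or less. MDA-MB-231 cells also have appreciable basal XBP1 splicing, which limits the fold change.

I'd consider these causes, in order:

1. The stimulus is too mild or mistimed. Sample at 4, 8, 16, 24 and 48 hours, using medium pre-equilibrated overnight. Try 0.1% oxygen, or lower glucose to about 1 to 2 mM with a matched normoxic control.

2. The baseline is already high. Transfection and reporter overexpression can both raise it. Try two to four times less DNA, change the medium after 6 hours, and allow 24 hours of recovery before starting at about 60% confluence.

3. The readout is hiding a response. Hypoxia suppresses translation and can shift Renilla expression, so inspect both raw signals. If Renilla moves, normalise to total protein, using one transfected pool split between conditions.

4. The reporter has little dynamic range. Check that counts are well above those of untransfected cells, and confirm whether the construct reports splicing or XBP1-dependent transcription, since the latter can also respond to ATF6.

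One experiment should separate these. Compare normoxia, hypoxia and a positive control (100 to 300 nM thapsigargin for 6 to 8 hours), each with and without an IRE1 inhibitor such as 4µ8C at about 25 µM. Collect parallel RNA for spliced XBP1, total XBP1 and CA9, lysing immediately to limit reoxygenation. Avoid GAPDH as a reference because hypoxia induces it.

If CA9 stays flat, check the chamber. If splicing rises without luciferase, the readout is at fault. If the inhibitor markedly lowers the normoxic signal, basal activity is high. If thapsigargin works and CA9 rises but hypoxic splicing barely changes, your 1.2-fold is real.

Should the reporter remain insensitive, use endogenous splicing as your main readout or make a stable pool.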